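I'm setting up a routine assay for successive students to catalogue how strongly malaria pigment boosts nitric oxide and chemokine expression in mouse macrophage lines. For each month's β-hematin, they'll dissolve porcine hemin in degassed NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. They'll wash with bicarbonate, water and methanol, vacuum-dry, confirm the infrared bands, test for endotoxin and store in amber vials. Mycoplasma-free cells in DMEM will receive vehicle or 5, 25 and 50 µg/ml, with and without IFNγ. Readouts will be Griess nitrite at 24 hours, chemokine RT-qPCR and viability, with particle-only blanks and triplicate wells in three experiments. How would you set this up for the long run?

Several familiar artefacts are already covered. Endotoxin would synergise with IFNγ, but each batch is tested. Dark pigment absorbs at the Griess wavelength, which the particle-only blanks address, and viability measurements should expose toxicity. Residual hemin could induce haem oxygenase and alter nitric oxide output, but bicarbonate washing removes much of it, and infrared spectra should reveal grossly incomplete conversion.

The acid addition is less well controlled. Besides setting the pH, pouring in propionic acid precipitates haem under local conditions that depend on pouring speed and stirring. Those conditions can influence crystal size, crystallinity and the amount of amorphous material left after annealing. Vacuum drying then packs the crystals into clumps that may redisperse unevenly in DMEM. Preparations differing in all these respects can still show the expected iron-carboxylate bands.

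This matters because macrophages encounter β-hematin as particles. At a fixed mass, size determines particle number, exposed surface, settling rate and ease of engulfment. As a rough geometric estimate, halving every crystal dimension doubles the surface area and gives eight times as many particles. The same 25 µg/ml could therefore be a different stimulus each month. Three experiments using one batch would agree well while concealing this, and in a long-running catalogue a change of student could look like a difference between cell lines.

Batch drift is thus a likely risk, although its size is uncertain, and two additions are warranted. First, standardise the physical preparation, with a fixed acid addition rate, stirring speed and sonication before dosing. Second, reserve a large, dry, aliquoted reference lot, and accept each new batch only if it matches that lot within preset limits for crystal size by electron microscopy and for a side-by-side dose response in one cell line. The rest of the assay can stay as planned.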